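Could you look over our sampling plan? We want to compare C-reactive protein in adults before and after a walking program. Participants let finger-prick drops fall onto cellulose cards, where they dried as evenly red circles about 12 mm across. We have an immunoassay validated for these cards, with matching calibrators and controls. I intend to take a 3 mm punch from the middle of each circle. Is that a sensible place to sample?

Yes, take the central punch. Cutting needs special treatment when blood travels along a glass-fiber strip and separates into red-cell and plasma zones. There, the plasma immediately beside the cells can be almost twice as rich in recoverable protein, so it is left out in favor of a long piece farther along. Your red circles on cellulose are ordinary whole-blood spots. They have no separated plasma zone, and those cutting distances do not apply.

First, reject spots that are smeared, layered or incompletely soaked through. Punch samples, calibrators and controls in the same position, then elute and assay them according to your validated procedure. Put both visits from each participant on one plate, and confirm that the controls and duplicates meet your acceptance limits.

Read concentrations from the matching calibration curve and analyze the change within each person. Hematocrit and spot size can still influence a punch, so stay within the ranges your validation covers. There is no reason here to add a trimming step or rescale to total protein.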